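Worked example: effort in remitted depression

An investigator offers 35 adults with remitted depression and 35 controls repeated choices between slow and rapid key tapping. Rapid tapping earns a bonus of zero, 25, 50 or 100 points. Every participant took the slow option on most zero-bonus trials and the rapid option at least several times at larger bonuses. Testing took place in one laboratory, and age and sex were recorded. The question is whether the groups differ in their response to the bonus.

Pooled comparisons of effort become misleading when one group contains more people who take the hard option regardless of pay. Such people raise that group's apparent effort for small rewards and can obscure a deficit for large ones. Where they occur, they are counted by group, and results are given with and without them. Reports of their prevalence are inconsistent, so individual choices should be inspected in each new dataset.

In this example, every participant used both options and usually declined unpaid effort. The troublesome subgroup is absent, and the standard analysis of the full sample is appropriate.

Code each choice as rapid or slow. Fit a mixed logistic regression with fixed effects for group, bonus, their interaction, age and sex, together with random intercepts and bonus slopes for participants. Compare the fitted curves with the observed proportions. Report the group contrast and its confidence interval at each bonus, followed by the change in that contrast between zero and 100 points. That change can be read directly as the group difference in responsiveness to reward.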